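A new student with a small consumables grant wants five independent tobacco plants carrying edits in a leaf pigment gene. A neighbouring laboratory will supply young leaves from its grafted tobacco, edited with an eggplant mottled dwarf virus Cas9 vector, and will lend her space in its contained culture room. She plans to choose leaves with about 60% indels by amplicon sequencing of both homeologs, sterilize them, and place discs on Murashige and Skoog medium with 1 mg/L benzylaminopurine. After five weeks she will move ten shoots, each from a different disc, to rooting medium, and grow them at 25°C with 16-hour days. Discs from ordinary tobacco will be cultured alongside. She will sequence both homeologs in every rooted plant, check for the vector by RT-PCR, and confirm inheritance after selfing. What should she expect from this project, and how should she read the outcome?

A leaf with 60% indels could contain cells that are nearly all partly edited, or a patchwork of heavily edited, infected cells and untouched, uninfected ones. Bulk sequencing gives the same figure for both. If shoots sampled cells at random, ten would probably supply five edited plants. However, this virus causes severe growth abnormalities, and infected cells may regenerate or root poorly. The first vigorous shoots could then come mainly from uninfected, unedited patches. The size of that bias is uncertain, but it is the main risk to her target.

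The medium is a lesser concern, because tobacco usually forms shoots on benzylaminopurine alone, and the ordinary discs will expose a culture problem. Their success would say nothing about whether infected cells compete equally, though. Sequencing both homeologs prevents an edit in one from being mistaken for a full knockout, and separate discs ensure separate regeneration events.

Appearance will be a poor guide. Pale tissue could reflect viral symptoms or pigment loss, while green shoots could carry edits masked by an intact copy. A complete knockout might also be too weak to flower, depending on the gene. A negative RT-PCR could mean either that the vector was lost or that the founding cell was never infected. In positive plants, continued cutting could produce leaf edits absent from the seed, although the selfing test will resolve that.

She should proceed, expecting that ten shoots may yield fewer than five useful lines, and possibly none. The worthwhile change is to genotype shoots before choosing which to root, including small and late ones, while keeping the discs in culture until enough edited candidates are established. Mostly unedited, vector-free shoots from well-edited leaves would suggest selection during regeneration rather than failed editing, and only plants that pass an edit to their progeny should count towards the five.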